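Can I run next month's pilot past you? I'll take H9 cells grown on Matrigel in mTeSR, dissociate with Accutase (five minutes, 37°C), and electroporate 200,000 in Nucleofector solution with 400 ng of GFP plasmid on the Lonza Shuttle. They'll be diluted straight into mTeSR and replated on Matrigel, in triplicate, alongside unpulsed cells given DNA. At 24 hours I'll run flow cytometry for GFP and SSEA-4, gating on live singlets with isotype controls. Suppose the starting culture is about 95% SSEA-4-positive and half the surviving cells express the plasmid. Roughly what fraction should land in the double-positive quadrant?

I start by multiplying 0.95 by 0.50, which gives 47.5% if transfection is independent of SSEA-4 status. Independence hardly matters here: if the survivors remain 95% positive and half express GFP, the overlap has to lie between 45% and 50%.

So I ask whether the survivors will still be about 95% positive. Could dissociation or the pulse remove the marker? SSEA-4 is a glycolipid epitope, so Accutase should not cleave it, and it declines over days during differentiation. A single day in mTeSR on Matrigel is unlikely to change it much.

I also wonder about selective death, since dissociated stem cells survive poorly without a ROCK inhibitor and differentiated cells may fare better. If the negative cells survived twice as well, the positive share would fall to about 90%, leaving roughly 45% double-positive. They would need nearly a fivefold advantage to bring that down to 40%. I would expect poor survival to cost mainly cell numbers, and the SSEA-4 stain will show any shift directly.

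I would therefore expect about 47 to 48% of live singlets in the double-positive quadrant, or roughly 45 to 50%. A similar fraction should be positive for SSEA-4 alone, with about 2 to 3% in each remaining quadrant. The unpulsed cells given DNA should be about 95% SSEA-4-positive with essentially no GFP.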